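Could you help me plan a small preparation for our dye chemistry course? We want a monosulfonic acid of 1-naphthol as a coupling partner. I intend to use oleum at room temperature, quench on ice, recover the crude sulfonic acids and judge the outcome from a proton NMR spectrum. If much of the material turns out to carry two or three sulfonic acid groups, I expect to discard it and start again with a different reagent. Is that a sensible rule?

Spend one afternoon on that crude before throwing it out. With emodin, a phenolic anthraquinone, oleum gives a similarly discouraging mixture after workup. Yet about three hours in acetonitrile/hexane at room temperature converts its di- and trisulfonated components into a single monosulfonic acid, isolated in around three-quarters yield. Naphthols may or may not follow suit. If yours does, your rule would reject a workable preparation.

Take two fresh portions of equal weight. Measure the first by quantitative proton NMR against an internal standard. Stir the second in acetonitrile/hexane for three hours at room temperature, evaporate all of it unheated, and measure it in the same way. Compare amounts, since a spectrum can look cleaner merely because something has precipitated or decomposed. Look for those losses if peaks disappear without your product increasing.

Extend the time for a partial conversion, and shorten it if free naphthol begins to form. If nothing moves, separate the mixture or change the sulfonation as you intended. If the wanted acid increases at the expense of the others, write the stir into your procedure.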